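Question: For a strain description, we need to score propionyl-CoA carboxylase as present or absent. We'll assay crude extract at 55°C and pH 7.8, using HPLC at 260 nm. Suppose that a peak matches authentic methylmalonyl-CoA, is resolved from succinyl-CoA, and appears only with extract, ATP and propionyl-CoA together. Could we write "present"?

Best answer: Your product sits in a reactive mixture before measurement, and unstable compounds get undercounted that way. In hot extract, methylmalonyl-CoA can hydrolyse so fast that none shows up, which is why a missing peak sends people looking for labelled methylmalonate made from [¹³C]bicarbonate.

To mislead you, though, that loss needs a conclusion that rests on the peak's size or absence. Yours would rest on its presence. Hydrolysis may well shrink the peak, but it can't create methylmalonyl-CoA, and your controls tie the product to the reaction.

So yes. Run the HPLC assay as planned, with the standard and the three omission controls, and if that peak appears, score the activity as present.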